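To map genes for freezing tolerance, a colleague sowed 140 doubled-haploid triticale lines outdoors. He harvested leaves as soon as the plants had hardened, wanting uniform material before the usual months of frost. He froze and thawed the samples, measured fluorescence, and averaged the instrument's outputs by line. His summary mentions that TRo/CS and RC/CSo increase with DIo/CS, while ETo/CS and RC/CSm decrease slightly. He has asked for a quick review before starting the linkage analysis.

The mapping should wait for a second harvest. Trapping (TRo/CS), electron transport (ETo/CS) and the reaction-center densities (RC/CSo and RC/CSm) ought all to fall as dissipation (DIo/CS) rises across lines. His mixed directions suggest incomplete field acclimation, which fits the early harvest. Loci found with these numbers could describe leaf properties that have little bearing on survival.

He should let the population go through several weeks of natural frost, then gather about ten intact leaves per line toward winter's end, while growth is still halted. Selecting uninjured leaves gives him clean material and preserves the advantage of the later date.

After the same freeze, thaw and measurement, he should recompute the four correlations from that date's line means. If each is negative, he can map those indicators, reading higher as hardier. If not, he should harvest later still.

The sign rule was worked out after the event, so he should also freeze whole plants from both extremes and see whether their regrowth agrees.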